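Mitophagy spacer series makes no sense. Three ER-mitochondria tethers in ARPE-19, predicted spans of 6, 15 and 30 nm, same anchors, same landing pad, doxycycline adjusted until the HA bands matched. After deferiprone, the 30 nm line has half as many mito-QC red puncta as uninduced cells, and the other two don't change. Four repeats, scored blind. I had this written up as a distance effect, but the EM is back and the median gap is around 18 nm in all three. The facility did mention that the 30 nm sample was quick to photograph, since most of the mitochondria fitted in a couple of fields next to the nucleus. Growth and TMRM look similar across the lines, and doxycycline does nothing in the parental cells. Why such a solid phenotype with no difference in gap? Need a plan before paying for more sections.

My best bet is that the 30 nm construct is clustering mitochondria around the nucleus, as the facility's remark suggests. Changing a spacer can alter both how well a tether reaches its organelle and where that organelle sits, so matched HA bands don't isolate distance. Clustering could lower your count in two ways: crowded mitolysosomes merge into fewer puncta, or clustered mitochondria really are harder to engulf. Alternatively, the long tether may cover more mitochondrial surface with ER without changing the gap.

The identical gaps are plausible because predicted spans usually assume an extended linker. Linkers bend and tilt, and native contacts may dominate the median. I'd call it a construct effect for now and work in this order:

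1. Reanalyse your mito-QC images. Measure perinuclear clustering and red-only area as a fraction of total mitochondrial area. Fewer, larger puncta with unchanged red-only area suggest a counting artefact.
2. Reuse the EM images. Measure contact length, the fraction of mitochondrial perimeter within 30 and 50 nm of ER, and the full gap distribution, summarised per cell. Check how many cells those few fields represent, and look for mitochondria stuck directly together.
3. Image all three lines with and without doxycycline, before and after deferiprone, staining for HA, ER and LAMP1. Compare cells with similar HA signal on mitochondria, since the two inactive tethers may simply target poorly. HA concentrated between mitochondria without ER would suggest mistargeting or self-association.
4. Measure mitophagy by mito-QC flow cytometry, with a bafilomycin control. This is the quickest decisive experiment because it ignores position. A normal red-to-green shift points to counting, while a reduced shift supports real inhibition.
5. If inhibition holds, separate it from clustering. Titrate doxycycline down, and test the 30 nm construct without its ER anchor. If that version still clusters mitochondria and suppresses mitophagy, ER tethering isn't required, and I'd change the spacer. Also blot for BNIP3 and NIX to check that the deferiprone response is intact.

Pay for more sections only if the defect persists without clustering, and include uninduced cells so you can tell whether any tether changes the native gap. At that stage, consider comparing the series with and without knockdown of a native tether such as PTPIP51, in case existing contacts hide differences between constructs.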